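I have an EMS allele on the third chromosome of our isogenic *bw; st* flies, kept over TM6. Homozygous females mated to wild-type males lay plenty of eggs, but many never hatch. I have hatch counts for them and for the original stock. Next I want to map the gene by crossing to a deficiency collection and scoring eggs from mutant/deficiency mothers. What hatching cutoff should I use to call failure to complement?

Your reference is inbred *bw; st*, which may lose about half its eggs without any mutagenesis. Crossing to deficiencies can mask recessive background defects, so improved hatching could pass for complementation. Establish a mutation-specific phenotype before choosing a cutoff.

Mate homozygotes, their mutant/TM6 sisters and parental females to one wild-type stock. Score 300 to 400 eggs each after 48 hours at 25°C. Evidence for the parental weakness is limited, so check whether your two controls disagree.

If they do, DAPI-stain at least 150 eggs per cross, fixed around 50 and 90 minutes after laying. Model mitotic cycle against genotype and collection time by ordinal logistic regression. Find where parental embryos stall, possibly before finishing the first mitosis, then remove that class from all genotypes and refit. Keep both fits and the fractions excluded.

If the controls converge and the mutant differs from each after Holm correction, map using that staging difference. If the mutant fails at the same stage as the parent, outcross before mapping.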